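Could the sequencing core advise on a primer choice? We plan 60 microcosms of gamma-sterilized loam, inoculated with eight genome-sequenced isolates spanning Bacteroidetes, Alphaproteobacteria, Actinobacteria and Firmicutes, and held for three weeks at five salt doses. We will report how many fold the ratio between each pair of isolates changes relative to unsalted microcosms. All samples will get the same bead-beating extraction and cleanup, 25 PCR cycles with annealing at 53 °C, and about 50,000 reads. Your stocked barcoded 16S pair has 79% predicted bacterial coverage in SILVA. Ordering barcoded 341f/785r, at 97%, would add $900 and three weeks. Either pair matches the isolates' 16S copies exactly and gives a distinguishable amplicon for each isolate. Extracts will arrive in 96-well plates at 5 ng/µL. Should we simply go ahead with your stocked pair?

The gap between 79% and 97% looks important, so let's ask what it measures. It describes how much of a broad bacterial database each pair should amplify. We have eight known isolates, and both pairs match all their 16S copies and tell them apart, so for our community both have complete coverage.

Could we still get bias with perfect matches? Yes, because isolates differ in lysis, 16S copy number and amplification efficiency. But we are dividing a ratio in salted soil by the same ratio in unsalted soil. If we suppose one isolate is overcounted threefold relative to another, that factor appears above and below the line and cancels. We would be in trouble if the bias changed with dose, for example through salt reaching the PCR. Our common cleanup and equal DNA concentrations make that unlikely, and new primers would not cure it.

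Next we should consider the loam, since gamma irradiation can leave amplifiable DNA from dead organisms. We know our isolates' exact sequences, so we can set unrelated reads aside, and they do not enter a pairwise ratio. Any residual DNA identical to an isolate, including DNA from inoculated cells that die, could dampen an apparent change. That limitation applies to either pair, however, and broader coverage would if anything pick up more background.

Finally, might a salt-sensitive isolate become too rare to count? At 50,000 reads, one making up 0.1% of the library still gives about 50 reads. Much below that our estimates become noisy, but database coverage does nothing to raise the count of a template we already match perfectly.

The extra $900 and three weeks would buy us coverage of organisms we did not inoculate. We can go ahead with the stocked pair with high confidence.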